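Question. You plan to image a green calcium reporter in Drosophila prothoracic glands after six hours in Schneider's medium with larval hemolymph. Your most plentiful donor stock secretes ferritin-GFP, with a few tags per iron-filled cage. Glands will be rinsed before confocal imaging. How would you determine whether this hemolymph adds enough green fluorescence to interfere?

Model answer. A sparsely tagged carrier with a large load can supply a tissue while leaving almost no visible label. Ferritin-GFP can indeed be undetectable in glands that apparently obtain iron from ferritin, possibly because there is so little GFP per iron atom, or because the tag hinders uptake.

That misleads only when fluorescence is taken as evidence about iron. Here the fluorescence itself is the quantity wanted, and ferritin that arrives unseen adds no visible background.

Incubate reporter-free glands for six hours in tagged or untagged hemolymph, rinse them, and image both groups at the settings intended for the reporter. If they are equally dark, the tag won't interfere with the imaging.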